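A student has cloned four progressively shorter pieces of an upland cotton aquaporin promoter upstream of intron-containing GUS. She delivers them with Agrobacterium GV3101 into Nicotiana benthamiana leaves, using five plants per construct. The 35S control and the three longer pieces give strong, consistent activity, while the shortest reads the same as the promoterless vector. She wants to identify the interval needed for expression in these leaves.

1. The leaves are Nicotiana benthamiana, and only the promoter comes from cotton. Why does that matter?

Delivery depends on the bacterial strain and the recipient tissue. In upland cotton cotyledons, GV3101 can give roughly a tenth of the signal available with LBA4404, so weak fragments may look inactive. The origin of the cloned DNA does not create that problem, and GV3101 works well in N. benthamiana.

2. Should she change strains before interpreting the series?

No. She has used a standard strain for this host, and the strong signals from 35S and the longer fragments confirm effective delivery. She can proceed with the data in hand.

3. How should she analyze the readings?

She should express each as 4-MU produced per minute per milligram of protein, subtract the promoterless value and compare constructs with plants as replicates. The interval present in the second-shortest piece but missing from the shortest is needed for detectable activity in this series. That is the region to map more finely.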